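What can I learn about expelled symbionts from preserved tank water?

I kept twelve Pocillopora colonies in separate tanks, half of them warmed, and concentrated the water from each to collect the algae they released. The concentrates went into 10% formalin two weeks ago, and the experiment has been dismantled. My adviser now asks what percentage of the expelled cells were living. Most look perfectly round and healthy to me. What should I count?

Symbiodiniaceae fixed alive in 10% formalin are reported to go on excluding trypan blue during a short stain, while cells that died beforehand take it up. Your tubes may therefore still hold the answer, and you should count brown and blue cells after staining. Appearance alone would probably give too high a percentage, since a dead cell can stay round.

1. Check the stain first, because support for it is limited. Isolate symbionts from fresh coral tissue or a culture and heat-kill a portion. Fix healthy cells, killed cells and known mixtures, and match your samples' storage time if you can. Taken through the steps below, healthy cells should stay brown, killed cells should turn blue, and mixtures should read as prepared. Adjust staining and homogenization if needed, and resort to intactness only if the controls remain indistinguishable.
2. Homogenize each concentrate for about five seconds under a hood.
3. Strain it through 120 µm nylon mesh followed by 20 µm mesh, and save the liquid.
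4. Mix 150 µL with 100 µL of 0.4% trypan blue, giving 0.16%. Allow five minutes for every tube.
5. Do eight hemocytometer counts in brightfield with the 20× objective. Look for round cells about 6–12 µm wide with visible organelles and a clear pyrenoid or accumulation body, and verify them at higher magnification.
6. Calculate the percentage alive at fixation as 100 × brown/(brown + blue).
7. For live cells per milliliter of tank water, multiply the chamber concentration of brown cells by 5/3 and by the fixative dilution, then divide by the factor by which you concentrated the water.

Each colony contributes one replicate. A tank with no detectable cells counts as zero for density but has no percentage. Tell your adviser that this does not establish whether the cells could grow, which would require unfixed material.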